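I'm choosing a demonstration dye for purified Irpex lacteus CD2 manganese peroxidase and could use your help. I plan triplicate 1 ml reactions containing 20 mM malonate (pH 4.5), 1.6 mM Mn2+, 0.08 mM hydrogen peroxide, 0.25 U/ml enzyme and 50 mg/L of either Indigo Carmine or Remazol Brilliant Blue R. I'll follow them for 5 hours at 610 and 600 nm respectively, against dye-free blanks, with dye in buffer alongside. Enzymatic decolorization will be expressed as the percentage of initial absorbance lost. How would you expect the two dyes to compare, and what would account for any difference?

Your enzyme will mainly act by making Mn3+, which malonate carries into solution as a diffusible oxidant, so the comparison depends largely on dye chemistry. Indigo Carmine has a readily oxidised central double bond, and cleavage to isatin sulfonate removes its 610 nm band. Remazol Brilliant Blue R has a more resistant aminoanthraquinone chromophore, and its products may retain some colour.

Peroxide supply deserves a quick check. You have 80 µM against nominally 107 µM Indigo Carmine or 80 µM Remazol, which looks tight. However, Mn3+ also oxidises malonate to radicals that react with oxygen and regenerate peroxide. In an aerated reaction over five hours, the added peroxide is therefore unlikely to impose a strict ceiling.

Your dye-in-buffer control also wouldn't reveal bleaching by peroxide alone. That reaction should be slow at 80 µM and pH 4.5, though, and Mn2+ is a poor catalyst for it in acidic malonate. It is unlikely to account for much of the loss or change the ranking, and a complete mixture lacking enzyme would confirm that.

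I would expect substantial enzymatic decolorization of both, with Indigo Carmine fading faster and more completely, and Remazol narrowing the gap by five hours. The difference should mainly reflect how easily Mn3+ destroys each chromophore. Choose Indigo Carmine for the demonstration, and take frequent readings during the first hour, when the contrast should be clearest.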